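Anyone measuring how engineered bacteria capture non-infectious virus particles would assume that particles lacking the targeted protein make a perfect blank. Yet these can be stickier than the test particles, probably through sugars on their surface, so subtracting them understates capture. A baseline that produces some of the signal takes that much away from the answer.

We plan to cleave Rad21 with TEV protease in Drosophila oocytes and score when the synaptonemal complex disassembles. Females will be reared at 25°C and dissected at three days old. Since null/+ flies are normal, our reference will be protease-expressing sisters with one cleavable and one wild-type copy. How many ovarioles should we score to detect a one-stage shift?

Sample size depends on the gap between groups, and a reference that receives part of the treatment can narrow that gap.

| Role | Capture assay | Oocytes |
|---|---|---|
| Presumed blank | Particles without the target | Induced cleavable/+ sisters |
| Its own activity | Sticking | Losing installed Rad21 |
| Error | Capture looks weaker | The shift looks smaller |

Null/+ flies build entirely with lasting subunits, whereas these sisters lose some after assembly. That can destabilise the complex, perhaps because each attachment needs several intact cohesins. Your one-stage shift could shrink by half and be missed.

Change the reference before counting. Use siblings of the same Rad21 genotype that lack the protease, so that nothing is cut, and treat induced cleavable/+ females as a partial-loss group. Score about 30 ovarioles per genotype, comparing each group with its uninduced control by a Mann-Whitney test. Results differ between laboratories, so use the heterozygote comparison to check your own stocks.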